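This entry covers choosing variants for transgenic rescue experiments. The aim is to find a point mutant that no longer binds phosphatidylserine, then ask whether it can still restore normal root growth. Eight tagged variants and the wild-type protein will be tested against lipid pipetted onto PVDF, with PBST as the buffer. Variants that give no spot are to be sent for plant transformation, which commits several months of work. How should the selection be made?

1. Spot matching membranes with tenfold lipid dilutions from 10 to 0.01 mg/mL, and dry for 30–60 minutes. The series helps distinguish weakened binding from undetectable binding.
2. Mix each protein into fresh 3% BSA in PBST at one shared concentration within 1–5 µg/mL. Stale buffer can cause failure.
3. **Place the dry membranes directly in these mixtures, and rock for 1.5 hours at room temperature.** Blocking beforehand can make real spots faint, inconsistent or invisible, so a variant that still binds could be chosen as a nonbinder and invalidate the rescue experiment. Blocking and binding together gives clearer, more repeatable signals, although the longer incubation may contribute.
4. Wash four times for 10 minutes in PBST, apply the antibodies, and image together without saturation, so that intensities can be compared.
5. Check that wild type and a known binding pair are positive, and that solvent, nonbinding lipids and an unrelated protein with the same tag are blank. Otherwise the screen cannot be interpreted.
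6. Confirm wild-type binding and its loss in each candidate by liposome sedimentation, because overlays can mislead. Transform plants only with confirmed variants.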